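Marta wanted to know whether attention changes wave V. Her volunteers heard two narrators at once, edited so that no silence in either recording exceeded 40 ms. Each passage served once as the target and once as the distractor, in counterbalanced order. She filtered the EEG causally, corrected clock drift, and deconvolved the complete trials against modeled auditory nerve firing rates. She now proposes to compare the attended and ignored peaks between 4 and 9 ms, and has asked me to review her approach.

Long pauses in speech evoke large cortical offset and onset responses that depend on attention. Deconvolution smears them into a slow shift across zero lag, so equal brainstem responses can sit on different baselines and look unequal. This happens even with pauses shortened to 500 ms, and the remedy is to zero the EEG during either talker's long silences before deconvolving.

Marta's recordings have no such silences. A 40 ms gap is on the scale of the brief closures within ordinary words, so there is nothing to mask, and she was right to use the complete trials. Zeroing those gaps would discard useful data and could shrink her responses. Her conditions also contain identical passages, so differences between stories cannot pose as an attention effect.

I recommend that she proceed as proposed. As usual, she should confirm that the baselines agree at negative lags and that attended speech produces a larger cortical negativity near 100 ms. If the peaks look alike, a Bayes factor will show how strongly her data support no effect.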